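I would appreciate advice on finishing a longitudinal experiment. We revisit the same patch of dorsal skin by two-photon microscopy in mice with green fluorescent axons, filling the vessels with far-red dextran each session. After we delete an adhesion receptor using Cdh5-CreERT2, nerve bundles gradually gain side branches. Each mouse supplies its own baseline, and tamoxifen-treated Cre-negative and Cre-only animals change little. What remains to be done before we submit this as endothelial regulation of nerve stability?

The main thing missing is a second driver. Your baselines and controls tie the change to deletion, but cannot say which cells are responsible. The perineurial cells enclosing nerve bundles express VE-cadherin and are recombined by Cdh5-CreERT2, and neither of your imaging labels marks them. Losing a receptor in these cells can change branching. Support for that is limited to Alk1, so your receptor needs its own test.

First, cross in a sensitive red Cre reporter and induce at your usual age and dose. Stain thick sections for CD31 and neurofilament, adding S100β for Schwann cells. Step through individual confocal planes looking for red, CD31-negative sleeves around axons and Schwann cells. Search the thick bundles, because fine terminals will give false reassurance. VE-cadherin staining will not tell sleeve from vessel.

Next, collect reporter-positive cells from mutants and controls without enriching for CD31, which would lose the perineurium. Recognize it as Pecam1-negative and positive for Krt19, Slc2a1, Itgb4 and Perp. Measure the floxed exon or the protein there and in any recovered Schwann or mural cells. If none of these populations normally makes the receptor, or all keep it, your endothelial reading is reasonable.

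If the sheath does lose it, repeat the time course with Krt19-CreERT, which leaves skin vessels untouched. It labels only some sheaths, so averaging whole fields would dilute an effect. Score branch points per labeled nerve structure, blind to genotype, against controls that also carry driver and reporter. Align sessions by hair cycle stage, since innervation remodels naturally, and confirm that follicles, which this driver also targets, look and cycle normally. New branches would favor a perineurial contribution. A negative result could simply mean sparse deletion, so claiming endothelium still takes a driver shown to leave perineurium unrecombined.

Until then, write: "Nerve stability requires this receptor in Cdh5-expressing cells; our experiment does not separate endothelial from perineurial contributions."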